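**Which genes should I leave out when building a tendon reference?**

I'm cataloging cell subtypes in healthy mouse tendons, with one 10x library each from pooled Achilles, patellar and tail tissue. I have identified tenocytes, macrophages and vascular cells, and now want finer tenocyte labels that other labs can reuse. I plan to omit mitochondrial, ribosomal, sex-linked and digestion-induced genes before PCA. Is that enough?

Add Cmss1 and Cdk8, plus Gm42418 and Malat1. The first two are unremarkable coding genes that sometimes run high across an entire library, so your filter could leave you with a false "Achilles subtype."

That advice rests on observation, so check your own data. Contrast the libraries within tenocytes, macrophages and vascular cells separately. Any gene shifting the same way in all three, beyond an absolute log2 fold change of 1, is suspect unless it belongs to a coherent biological program. Take the suspects out of the variable features, retain their counts, and compare clusterings.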